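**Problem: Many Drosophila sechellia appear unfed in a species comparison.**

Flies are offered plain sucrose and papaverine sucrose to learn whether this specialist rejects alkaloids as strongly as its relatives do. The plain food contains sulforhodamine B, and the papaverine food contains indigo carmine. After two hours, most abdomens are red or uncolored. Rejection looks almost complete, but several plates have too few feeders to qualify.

**Possible cause:** Papaverine dims indigo carmine over time. Flies that ate it can look unfed, or red if they ate both foods, which overstates rejection and undercounts feeders. True avoidance may also contribute, and these counts cannot separate the two.

**Remedy:** Repeat for every species with sulforhodamine B (0.5 mg/mL) in papaverine food and indigo carmine (0.25 mg/mL) in plain sucrose, without swapping. Measure color bias on separate sucrose-only plates.

**Check:** The effect has not been quantified. Watch blue food with and without papaverine through your storage and assay time.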